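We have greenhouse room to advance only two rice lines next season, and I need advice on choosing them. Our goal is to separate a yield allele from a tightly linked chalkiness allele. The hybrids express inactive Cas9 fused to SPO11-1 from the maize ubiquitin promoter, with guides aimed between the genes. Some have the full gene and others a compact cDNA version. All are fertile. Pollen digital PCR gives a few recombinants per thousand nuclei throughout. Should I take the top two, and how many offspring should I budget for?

Shortlist only the full-gene lines, and remeasure them beside mixed parental pollen before assigning space. The intronless fusion can fail to supply SPO11-1 function in rice, while assay errors alone can reach a few per thousand. Your current ranking could therefore favor an inactive line and leave you with too few offspring.

First, confirm that the genomic construct works. Your hybrids' native SPO11-1 already explains their fertility. Introduce the construct into callus from seeds of a spo11-1 heterozygote, and compare seed set in homozygous mutant regenerants with that in mutants given dCas9 alone. Look for uncleaved fusion in anthers, as a released fragment could account for rescue.

Second, test candidates for full-length protein, accumulation of each guide and binding by ChIP-qPCR. Few events pass everything, so you may need more.

Third, run candidates, a wild-type hybrid and the parental mixture together. Drop ambiguous probes, load 1,000–2,000 nuclei per 26,000-partition well and expect to genotype about 20%. Every recombinant from the mixture is false.

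Fourth, express each count per genotyped nucleus and subtract the mixture's rate. Divide each candidate's corrected rate by the corrected wild-type rate. Record the raw ratio as well, and carry all three sampling errors into the confidence interval before declaring a winner.

Fifth, budget from the corrected rate, r. Each F2 plant represents two meioses, but only half the recombinant chromosomes have the combination you want. About 3/r plants gives a 95% chance of at least one. Use the lower confidence limit of r for a cautious budget.

Finally, retest offspring heterozygous across the region alongside fusion-bearing siblings without guides, and verify the baseline in an F2. Support for stimulation is slim and findings differ between groups, so check before scaling up. If no candidate clearly beats the control, plan around the natural rate.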